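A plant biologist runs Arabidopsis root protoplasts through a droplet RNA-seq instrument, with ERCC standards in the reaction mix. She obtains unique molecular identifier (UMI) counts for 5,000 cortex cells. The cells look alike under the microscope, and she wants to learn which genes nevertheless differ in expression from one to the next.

In droplet UMI data, technical noise in endogenous genes is close to Poisson once each droplet's total is taken into account.

**1. Should she fit her noise curve to the ERCCs?**

No. They can be far noisier than endogenous transcripts, so the curve could conceal real variation. Fitting the plant genes instead absorbs biology and, with raw counts, depth differences.

**2. What should she calculate?**

She discards the ERCCs and totals the remaining counts, N_i, in each of her n cells. For a gene with counts k_i, she finds M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone predicts V = M. She ranks genes by V/M and sets a cutoff controlling the false discovery rate against repeated Poisson(N_i × M) simulations.

**3. How can she tell whether this holds for her?**

Supporting controls are few and laboratories disagree, so she should plot V against M logarithmically. Weak genes should hug the identity line, as should nearly all genes in an RNA-only run. In cells, a growing excess at higher expression is expected and should not be fitted away.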